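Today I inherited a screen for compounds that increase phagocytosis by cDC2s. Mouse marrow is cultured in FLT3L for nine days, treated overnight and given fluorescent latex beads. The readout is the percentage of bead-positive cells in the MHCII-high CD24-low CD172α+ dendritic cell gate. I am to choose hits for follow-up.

Before choosing, I need to rerun candidates with CD115, CX3CR1 and CD83, staining cold. Roughly half of this gate can be CD115+ CX3CR1+ DC-lineage precursors, which engulf beads readily but are poor at priming T cells. A compound could therefore score just by raising their share. I will score beads only in CD115− CX3CR1− cells, separating mature from immature cDC2s by CD83, and record subset frequencies in every well. A hit must raise uptake within a cDC2 subset, and those are the cells I will sort for follow-up.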